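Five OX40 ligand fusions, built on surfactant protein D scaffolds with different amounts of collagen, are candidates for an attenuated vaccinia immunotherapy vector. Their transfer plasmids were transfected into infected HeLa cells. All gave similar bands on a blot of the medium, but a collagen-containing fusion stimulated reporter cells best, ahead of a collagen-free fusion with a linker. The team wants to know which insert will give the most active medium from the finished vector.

Build the collagen-free linker virus alongside the winner, and choose from their output.

Activity per volume is approximately A = C × S, where C is concentration and S is activity per unit protein. Therefore A₁/A₂ = (C₁/C₂) × (S₁/S₂). With similar concentrations, the screen mainly ranked S. Genomic expression can selectively lower C for collagen-containing fusions despite unchanged cassettes and cells, reversing the order whenever C₂/C₁ exceeds S₁/S₂.

Evidence is too sparse for a correction factor. Measure A directly from matched recombinant infections, as the dilution factor giving a fixed, unsaturated signal.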